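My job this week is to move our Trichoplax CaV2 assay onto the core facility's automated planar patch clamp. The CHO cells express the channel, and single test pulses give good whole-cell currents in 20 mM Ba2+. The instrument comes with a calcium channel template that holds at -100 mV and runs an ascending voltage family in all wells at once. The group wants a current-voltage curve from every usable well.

Most people would run the template, reject wells with falling currents as rundown, and lengthen the sweep interval. That would cost me healthy cells without fixing the curves. In Ba2+, this channel loses amplitude pulse after pulse even when rested for 60 s at -100 mV, so the end of each family comes out too small. Changing instruments should not change that.

I will edit the waveform so that a 50 ms segment at -200 mV sits directly ahead of the test segment. It must be inside the sweep loop, so that it stops the decay at every step. I will begin with 200 ms tests from -50 to +80 mV, spaced by 30 s at holding.

First I must confirm that the amplifier can deliver -200 mV and that planar seals tolerate it. I will devote one chip to repeated +10 mV pulses with the segment enabled and disabled, exporting peak and leak by sweep. If amplitudes still fall with it enabled, I will look for another cause before collecting curves.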